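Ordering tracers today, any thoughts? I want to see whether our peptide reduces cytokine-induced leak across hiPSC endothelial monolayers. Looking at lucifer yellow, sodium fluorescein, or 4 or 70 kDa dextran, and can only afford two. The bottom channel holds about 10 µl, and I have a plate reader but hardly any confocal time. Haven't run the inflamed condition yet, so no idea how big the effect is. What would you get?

I'd get lucifer yellow and 70 kDa dextran labelled with Texas Red. Lucifer yellow picks up subtle junctional leak, while the dextran reports larger gaps, so you're covered whether the effect is small or large. You can also read both in one sample, at roughly 430/535 and 590/620 nm, but check your reader's filters before ordering.

Sodium fluorescein is a cheaper, brighter substitute for lucifer yellow, though it is pH sensitive and a transporter substrate. I'd swap 70 kDa for red-labelled 4 kDa only if your monolayers are very tight, when the larger tracer may be undetectable. Avoid FITC-dextran, which overlaps with both small dyes.

For the first run:

1. Add 150 µg/ml lucifer yellow and 1 mg/ml dextran on top for an hour, ideally in phenol red-free medium.
2. Flush the bottom channel with 50 µl, using a filled tip as a reservoir in one port and withdrawing from the other. Keep the collected volume consistent.
3. Read in a black 384-well plate against standards in the same medium, including each dye alone to check bleed-through. You won't need the confocal.

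Before using any peptide, compare untreated monolayers, a few cytokine doses and a coated cell-free chip. If you're combining TNF-α, IL-1β and IFN-γ on serum-free, brain-like endothelium, titrate up from about 1 pg/ml each, since even 50 pg/ml overnight can cause cell loss. Check coverage by phase contrast and pick a dose that gives clear leak well below the cell-free value, so there is still a barrier to rescue.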